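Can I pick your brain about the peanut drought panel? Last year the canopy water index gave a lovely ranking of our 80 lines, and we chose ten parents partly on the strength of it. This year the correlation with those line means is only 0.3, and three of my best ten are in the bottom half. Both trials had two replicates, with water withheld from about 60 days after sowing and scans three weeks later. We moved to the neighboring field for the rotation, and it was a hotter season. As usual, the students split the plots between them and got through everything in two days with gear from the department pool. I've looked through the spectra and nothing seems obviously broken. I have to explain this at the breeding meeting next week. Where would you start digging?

I'd start with who scanned which plots, on which day, with which instrument. Pooled spectrometers, even of the same model, can have different mirrors or gratings and give offset 970 nm water indices despite white referencing and normal-looking spectra. A constant offset between years wouldn't change the ranking, but offsets become line differences when students split the field. File headers often preserve serial numbers and times.

For both years, I'd check these in order:

- Plot residuals in scan order, colored by student and instrument. Steps suggest equipment or technique, while slopes suggest time of day. Refit with those terms, provided lines were spread across them. If different units covered different lines, rank within each unit until you can scan the same wet and dry canopies with them simultaneously and correct to one scale.
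- Map the residuals. Patches suggest soil water differences, which a row and column model in SpATS can reduce.
- Estimate heritability within each year. If line means have a heritability of 0.4 in both, you'd expect a correlation of only 0.4 even with no true reranking. Some of your best ten would slip through regression to the mean alone.
- If each year is reliable but they still disagree, a real interaction with heat or soil becomes likely. See whether pod yield and wilting scores reranked too.

At the meeting, show adjusted two-year BLUPs with uncertainty, and point out that seven of ten parents stayed in the top half. I'd keep the other three provisionally unless yield also counts against them. Next season, retest the parents with four replicates, one instrument, and each replicate scanned in a single midday session.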